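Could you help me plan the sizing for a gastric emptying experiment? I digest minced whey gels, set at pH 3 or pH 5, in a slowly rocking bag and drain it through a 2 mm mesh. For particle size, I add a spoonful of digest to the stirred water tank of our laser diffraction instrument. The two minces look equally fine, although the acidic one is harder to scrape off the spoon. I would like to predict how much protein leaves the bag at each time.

Photograph the undisturbed digest before anything enters that tank. Sticky pH 3 mince can form clumps that survive rocking and stay on the mesh. Dilution and stirring break them up, so the instrument would overpredict emptying.

Run separate bags for imaging and draining at each time. Gently pour the imaging bag into a wide dish and photograph it immediately in its own fluid, with a ruler. Tilt the dish to see which pieces travel together. Outline each clump as one object, with watershed splitting off, and calculate d = 2√(area/π). Report the share of total area in objects above 2 mm.

Then dilute, disperse and photograph the same material. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. Use photographs for both, because laser sizes are not directly comparable. A nonsticky gel will show how much is accidental overlap.

Compare the oversized share with nitrogen passage, keeping rinsing minimal and identical. This paired imaging is unvalidated, so try a few bags first.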